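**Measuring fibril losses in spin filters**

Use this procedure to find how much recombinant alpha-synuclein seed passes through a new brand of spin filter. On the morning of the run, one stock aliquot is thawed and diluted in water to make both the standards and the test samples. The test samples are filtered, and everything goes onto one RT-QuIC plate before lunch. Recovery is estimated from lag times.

1. **Prepare one tenfold standard series.** A curve can mislead when standards and samples differ in diluent or freezing history, since freezing water dilutions can shorten lags. Here they share one thaw and one diluent, and no dilution is frozen, so no extra comparison is needed.

2. **Load triplicates with unseeded controls.** These show well-to-well scatter and any spontaneous aggregation.

3. **Plot lag against log concentration.** This single curve applies to every sample within its range.

4. **Calculate recovery as usual.** Divide each filtrate's estimated concentration by its starting concentration and report that fraction.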